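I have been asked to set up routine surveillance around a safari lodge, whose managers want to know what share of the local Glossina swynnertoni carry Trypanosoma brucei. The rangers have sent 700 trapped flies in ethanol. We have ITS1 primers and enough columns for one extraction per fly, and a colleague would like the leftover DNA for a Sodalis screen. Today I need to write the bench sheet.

I will extract only the head with its proboscis, because whole flies would count swallowed parasites as infections. Trypanosome DNA from a meal reportedly lasts up to eight days in the abdomen but leaves the head within 24 hours. Will I lose T. brucei? Heads yield it far more often than salivary gland dissections suggest, and the same DNA serves for T. vivax, T. congolense and Sodalis. Those timings are preliminary, so I will keep the bodies for paired checks. My figure will be a proxy that misses midgut-only infections and cannot prove transmissibility.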